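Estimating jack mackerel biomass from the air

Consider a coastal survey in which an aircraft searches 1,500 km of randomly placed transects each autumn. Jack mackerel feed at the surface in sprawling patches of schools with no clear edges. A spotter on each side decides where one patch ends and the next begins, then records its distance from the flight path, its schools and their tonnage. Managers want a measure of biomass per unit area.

Plot total schools and total tonnage against distance, in bands of equal width, before fitting any detection function. If both are level, analyse that range as a strip transect.

The reason is that the sighting is an unstable unit. A patch lying across the flight path may yield two records, whereas its distant twin yields one. Records thus thin out and grow with distance even when nothing is overlooked. A fitted curve, with or without a size covariate, then multiplies biomass by the biomass-weighted mean of 1/p, where p is the supposed detection probability. Band totals avoid this trap because regrouping conserves fish.

Strip density is D = ΣB/(2wL), for enclosed biomass ΣB, half-width w and searched length L. Were totals level to 5 km here, the enclosed tonnage would be divided by 15,000 km². Choose w from the survey's own plots, inspect years separately and bootstrap transects. Falling totals call for a narrower strip or a school-level detection model.

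Level totals suggest uniform detection, which may still be incomplete. Validation against true abundance is lacking, so report a relative index and verify that narrower strips give similar values.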